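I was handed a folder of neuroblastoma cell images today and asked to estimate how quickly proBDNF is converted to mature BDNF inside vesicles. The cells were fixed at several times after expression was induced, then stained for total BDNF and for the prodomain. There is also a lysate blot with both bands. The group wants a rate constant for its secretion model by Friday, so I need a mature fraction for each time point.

Most people would start by counting vesicles without prodomain staining as mature. But folding or a partner could hide that epitope in fixed cells, and I would be fitting concealment as cleavage. The denaturing blot cannot settle this. First I need cells with precursor but no detectable mature band, stained and imaged identically. If their vesicles also show only total staining, these images cannot supply a rate, and I will report cleaved protein, masked precursor, or both. If the mismatch appears only with cleavage, I will confirm by blotting isolated vesicles before fitting.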